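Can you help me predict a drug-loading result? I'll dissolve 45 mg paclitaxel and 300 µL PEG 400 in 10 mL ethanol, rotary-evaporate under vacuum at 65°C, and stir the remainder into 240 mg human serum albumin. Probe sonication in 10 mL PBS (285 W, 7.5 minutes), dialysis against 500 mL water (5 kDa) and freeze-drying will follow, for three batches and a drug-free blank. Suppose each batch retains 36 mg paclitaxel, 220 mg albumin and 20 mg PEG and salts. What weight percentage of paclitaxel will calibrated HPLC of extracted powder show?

I need the drug mass divided by the mass of everything left in the powder. The retained components total 36 + 220 + 20 = 276 mg, of which 36 mg is paclitaxel.

Could leftover ethanol add to that denominator? I start with about 7.9 g, and viscous PEG could hold a little after rotary evaporation. To lower the result by even one percentage point, though, about 23 mg would have to reach the final powder. Vacuum at 65°C removes nearly all of it, dialysis dilutes the remainder roughly fiftyfold even with a single bath, and freeze-drying removes more. Even if a generous 100 mg survived evaporation, only about 2 mg would enter the dryer, so I can dismiss that. A few percent of residual moisture is more plausible, but would lower the result by only a few tenths of a point.

I therefore expect HPLC to show about 13.0% paclitaxel by weight, or 130 µg per mg of dry powder, with none in the blank. That corresponds to 80% recovery of the starting drug.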